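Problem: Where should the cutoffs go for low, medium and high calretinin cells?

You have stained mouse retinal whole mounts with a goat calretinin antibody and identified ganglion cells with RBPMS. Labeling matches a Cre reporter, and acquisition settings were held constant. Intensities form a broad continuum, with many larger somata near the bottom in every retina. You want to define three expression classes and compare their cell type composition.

Explanation: Cutoffs are useful only if the cells are in the right order. Matching a reporter confirms which cells are positive, but a cell type can be faint with one specific antibody and bright with another. Epitope masking by calcium binding, partner proteins or fixation is a possible cause. Such a bias survives replication, normalization and percentile grouping. Reporter brightness cannot settle it, because a separate promoter drives the reporter.

Remedy: Confirm the order with an independent antibody.

1. Co-stain retinas from several mice with a calretinin antibody from another host, preferably against a different epitope. Titrate both, stain with each alone to reveal competition, and reverse the fluorophores to exclude channel effects.
2. Segment on RBPMS. In each mask, measure the background-subtracted mean for both antibodies, A and B.
3. For cells clearly above background, calculate d = log2(A/median A) − log2(B/median B), with medians from the same field. Plot d by soma size and cell type, and base confidence intervals on mice. Types separated by one unit show a twofold disagreement between antibodies. Do not rely on overall correlation, which can conceal a rare discordant type.
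4. Form the three classes with each antibody separately, cross-tabulate them and run the composition analysis twice. Keep effects that point the same way and are large relative to the disagreement. Even then, brightness may not be proportional to concentration.
5. If the answers conflict, neither average them nor pick the brighter stain. Turn to endogenously tagged calretinin or mass spectrometry of sorted cells. Transcript counts help only indirectly.

If unresolved: Identify the goat antibody, describe large cells as less intensely labeled with it, and say that this may reflect detection rather than abundance.

Limits: These are reasoned precautions resting on sparse, mostly qualitative evidence, so let your own co-stain show whether the problem applies. It matters less within one cell type, or when counting positives that all remain detectable.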